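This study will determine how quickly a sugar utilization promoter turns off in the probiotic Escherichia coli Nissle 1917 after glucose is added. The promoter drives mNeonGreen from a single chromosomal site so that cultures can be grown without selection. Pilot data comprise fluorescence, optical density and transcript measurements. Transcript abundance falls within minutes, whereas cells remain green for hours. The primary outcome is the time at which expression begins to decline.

Because stable fluorescent protein outlasts transcription, we will append an ssrA degradation tag. The primary construct will use ASV, which is expected to give mNeonGreen a half-life of roughly one hour. AAV will not be the default, since a tag that performs well on plasmids can leave an integrated reporter undetectable.

Evidence for this choice is narrow and not consistent across laboratories, so validation in Nissle will precede the main analysis. Each plate will include the tagged strain, an untagged reporter at the same site, and nonfluorescent cells. After confirming antibiotic sensitivity, we will stop translation with chloramphenicol and spectinomycin and take readings every ten minutes for three hours. Fluorescence will be corrected for background and divided by optical density. Half-life will be defined as the time at which the tagged-to-untagged ratio reaches half its initial value.

We will repeat this assay in each growth phase analyzed and require the reporter to follow a shutoff verified by RNA. If only the tagged strain is indistinguishable from background, we will raise expression and validate again.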